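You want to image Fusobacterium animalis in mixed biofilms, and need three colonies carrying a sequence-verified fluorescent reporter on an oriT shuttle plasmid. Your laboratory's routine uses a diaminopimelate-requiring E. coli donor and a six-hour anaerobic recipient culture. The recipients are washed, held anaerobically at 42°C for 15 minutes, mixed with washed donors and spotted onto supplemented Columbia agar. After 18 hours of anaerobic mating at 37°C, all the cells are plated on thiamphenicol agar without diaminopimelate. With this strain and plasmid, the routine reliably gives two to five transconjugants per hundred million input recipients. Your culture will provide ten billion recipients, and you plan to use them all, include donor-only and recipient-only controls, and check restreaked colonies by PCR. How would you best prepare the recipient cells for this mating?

Ten billion recipients, at two to five transconjugants per hundred million, should give me 200 to 500 colonies. I need three. Even a tenfold shortfall would leave twenty to fifty, so any change to the preparation would have to solve some problem other than yield.

Does that rate apply to this mating? Restriction barriers can make transfer into Fusobacterium vary enormously between strains and constructs, but my figure comes from this strain and this plasmid. It is also expressed per input recipient, so losses during washing, heating and mating are already counted. Oxygen exposure and growth phase matter for an anaerobe, and the routine already specifies a young culture and anaerobic incubations. Using the whole culture simply means keeping the usual donor ratio and cell density, with as many spots and plates as that takes.

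The colonies also have to be real. Donors cannot keep growing without diaminopimelate, and the donor-only plate will show whether that selection holds. Spontaneous thiamphenicol resistance would appear on the recipient-only plate. DNA left by dead donors could give a misleading PCR from the original selection plate, but I am testing restreaked colonies, which dilutes that material away while requiring continued resistant growth. An occasional rearranged reporter would be caught by the sequence verification I already require, and I should have plenty of other colonies to choose from. Whether the reporter is bright enough in a biofilm is a separate matter that recipient preparation will not affect.

I could try a different heat treatment or a younger culture, and either might raise the frequency. Either might also reduce viability, and I would be exchanging a reliable rate for an unknown one to obtain colonies I have no use for.

I will prepare the recipients exactly as usual, growing them anaerobically for six hours, washing them and holding them anaerobically at 42°C for 15 minutes before mixing with washed donors. With the planned controls and this much margin, I am very confident of getting my three verified colonies.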